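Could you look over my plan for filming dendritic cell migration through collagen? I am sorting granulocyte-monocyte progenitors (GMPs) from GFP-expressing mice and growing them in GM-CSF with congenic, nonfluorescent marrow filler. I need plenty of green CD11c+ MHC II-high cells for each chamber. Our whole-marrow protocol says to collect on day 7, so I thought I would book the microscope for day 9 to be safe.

Book it for the third week. The standard schedule mainly catches dendritic cells from monocyte-dendritic cell progenitors. Those from GMPs peak after the second week, so two extra days will leave you short.

Plan a 21-day culture, replacing half the GM-CSF medium every three to four days. Harvest gently around days 16–21 and sort live, donor-marked CD11c+ MHC II-high cells, which should be mostly CD32b-positive. This timing comes from one laboratory, so count donor dendritic cells in spare wells on days 7, 14, 17 and 21 to locate your peak.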